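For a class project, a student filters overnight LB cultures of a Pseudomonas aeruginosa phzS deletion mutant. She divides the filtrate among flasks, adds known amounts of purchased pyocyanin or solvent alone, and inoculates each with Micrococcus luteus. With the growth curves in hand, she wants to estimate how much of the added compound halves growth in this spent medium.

When does this mutant mislead? It can fail as a source of the pyocyanin precursor 5MPCA, though labs differ, so check by LC-MS. That job calls for Escherichia coli expressing phzA-G, phzM and late-frameshifted phzS, grown under selection at 30 °C, with 5 mM dithiothreitol added to its filtrate.

Does that concern apply here? It does not, because her compound comes from a bottle and the mutant only supplies a pyocyanin-free background.

How should she proceed? She should normalize growth to the solvent control and fit an ordinary dose-response curve.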